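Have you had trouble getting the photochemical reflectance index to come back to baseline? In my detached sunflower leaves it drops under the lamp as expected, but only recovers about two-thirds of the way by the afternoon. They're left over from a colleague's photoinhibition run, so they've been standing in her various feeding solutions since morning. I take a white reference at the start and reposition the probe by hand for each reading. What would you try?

My first suspect is the leaves' history. Photoinhibited leaves can retain zeaxanthin for many hours, keeping PRI low, and the feeding solutions may add to that. Ask your colleague what each received, especially streptomycin or lincomycin, which block photosystem II repair. Streptomycin can slow zeaxanthin clearance even when Fv/Fm looks normal. That may not hold in sunflower, but compare any leaves given it with her water controls.

I'd run three or four fresh leaves, recut under water, alongside the leftovers. Take a baseline after an hour in dim light, give 10 to 15 minutes under the lamp, and follow recovery for an hour or two, always using the same measuring light.

- If only the leftovers recover poorly, switch to fresh material. A dark-adapted Fv/Fm well below 0.8 would support lingering photoinhibition.
- If readings jump when you reposition the probe, clamp both leaf and probe. Small changes in angle or spot can rival the signal.
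- If an unexposed leaf drifts too, check the instrument and leaf hydration. Warm the measuring lamp for 20 to 30 minutes, repeat white and dark references before each set, and discard wilting leaves.

Rereading the white panel as a sample is the quickest drift check, as its PRI should be zero.

If fresh, clamped leaves still stop short, reduce the light dose and check again next morning, since a slow recovery phase is normal after strong light. Freezing discs for HPLC would settle whether zeaxanthin remains.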